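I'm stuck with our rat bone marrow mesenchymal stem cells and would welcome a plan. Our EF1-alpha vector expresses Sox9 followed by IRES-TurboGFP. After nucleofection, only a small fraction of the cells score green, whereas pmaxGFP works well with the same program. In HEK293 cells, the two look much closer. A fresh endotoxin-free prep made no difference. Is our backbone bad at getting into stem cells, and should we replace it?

Keep the backbone until you have compared it with the kit's using the very same reporter. TurboGFP is related to the GFP in pmaxGFP, but you should expect that swap alone to cost you brightness and positive cells. Weak expressers sink into autofluorescence even when they have received DNA. Strong expression in HEK293 cells can mask this by lifting most transfected cells over the gate.

1. Remove the GFP from pmaxGFP and insert your entire Sox9-IRES-TurboGFP cassette, preserving the translation start contexts. This is the essential control.
2. Resist the shortcut of moving TurboGFP alone. Behind an IRES, it is expressed at around a third of the first gene's level, which is itself about two-thirds of single-gene expression. Its position must match.
3. Nucleofect your stem cells with equal molar amounts of your vector (A), the new construct (B), and pmaxGFP (C). Add a nonfluorescent plasmid sample for gating. Run the whole panel on several days, as passaging, density and reagents can cause twofold swings.
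4. Work out A/B and B/C for each day, using percent positive and then intensity. A/B tells you about your vector, while B/C tells you what the cassette costs. Your present comparison is A/C = (A/B) × (B/C), so it cannot separate them.
5. If A and B are similar and both lag behind C, the cassette is responsible, and switching backbones won't help. If A lags behind B, test the kit's CMV promoter and intron in your vector first.
6. Look at whether your green cells form a shoulder on the negative peak. If so, small brightness changes will move the percentage considerably. To answer your question about entry, measure plasmid in isolated nuclei by qPCR.

Please don't rescale your existing numbers by a guessed factor. The evidence on these two GFPs is narrow, and the idea that aggregation gives the kit's protein its edge remains unproven.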